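A hasty reader would conclude that folate metabolism does nothing for antioxidant recovery in stressed zebrafish beta cells, since prolonged treatment with the folate blocker methotrexate leaves no deficit. Yet brief treatment reveals one. Long exposure possibly also stops the cells making extra NADP+, the very molecule that folate metabolism would have to recharge.

If so, the drug's second action hides its first.

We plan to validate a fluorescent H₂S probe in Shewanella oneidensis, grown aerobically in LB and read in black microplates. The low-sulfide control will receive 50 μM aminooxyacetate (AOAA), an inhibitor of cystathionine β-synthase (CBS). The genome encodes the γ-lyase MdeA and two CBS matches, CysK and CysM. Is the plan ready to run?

This control trusts an inhibitor's label to predict a net quantity, which fails when the inhibitor also reaches the other side of the balance. As is suspected of methotrexate, AOAA can touch a second process: the CBS matches are cysteine synthases, which consume sulfide using the cofactor it attacks. The supposedly low control will contain more H₂S, and a good probe could be rejected.

The plan needs changing. AOAA raises H₂S here, as deleting cysK does, probably because it disables that sink. Shortening exposure helps with methotrexate, but is not a known remedy for AOAA.

1. Use 7.5 mM propargylglycine instead, to inhibit the main producer, MdeA.
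2. Grow untreated cultures alongside.
3. Confirm the decrease with methylene blue, normalized to cell density, before judging the probe.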